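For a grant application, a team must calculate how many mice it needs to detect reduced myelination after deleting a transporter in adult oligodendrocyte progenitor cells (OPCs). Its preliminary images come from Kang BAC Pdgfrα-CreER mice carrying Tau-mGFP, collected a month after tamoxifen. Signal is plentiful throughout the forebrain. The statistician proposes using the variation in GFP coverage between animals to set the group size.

Labeling specificity is a property of the driver and reporter together.

**1. Can these images supply the variance?**

They cannot. Kang is specific with Rosa26-YFP, but with Tau-mGFP it can label tissue too widely to distinguish new oligodendrocytes, even at one tamoxifen dose. Coverage may therefore say little about myelination. Supporting evidence is scant, so inspect the sections for separable cells.

**2. Which data should replace them?**

Pilot authenticated Rivers Pdgfrα-CreERT2 mice with Tau-mGFP at days 7 and 30, including vehicle and Cre-negative controls. Require resolvable cells after GFP and PDGFRα staining, and similar OPC labeling between genotypes. Count PDGFRα-positive OPCs, PDGFRα-negative cells lacking internodes, and internode-bearing cells. Use the between-mouse variance of the myelinating fraction.

**3. What else must the budget cover?**

Rivers recombines roughly half of OPCs, so allow for a diluted effect and a GFP-independent deletion assay. Add a confirmatory Kang cohort without Tau-mGFP, given EdU water (0.2 mg/mL) for about 24 days from day 7. Establish that almost all OPCs are labeled before comparing EdU-positive, CC1-positive densities.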